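When a solid holds on to a molecule, has it recognised anything? Beads carrying DNA designed to capture lead do retain lead from dilute buffer. But they also retain other metals, and unrelated DNA catches lead too, because the backbone and support offer many indiscriminate sites.

Nitrocellulose membranes are used to keep RNA that is crosslinked to protein while letting free RNA through. Some products, for unknown reasons, keep free RNA as well, which inflates the signal. In both cases, the solid collects more than the intended interaction accounts for.

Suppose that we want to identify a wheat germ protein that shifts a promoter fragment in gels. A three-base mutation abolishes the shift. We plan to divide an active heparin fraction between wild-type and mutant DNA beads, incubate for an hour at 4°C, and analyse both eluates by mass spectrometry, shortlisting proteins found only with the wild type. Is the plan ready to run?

The shortlist treats retention on a solid as proof of recognition. Yet a large surface offers so many weak contacts that it holds molecules regardless. Here, general DNA-binding proteins correspond to the unwanted metals, and may crowd the list. The factor itself resembles lead on unrelated DNA: some may stay on the mutant beads and so be struck off. One parallel pull-down could both bury the answer and disqualify it.

Revise the plan by crossing the beads. Bring the fraction to gel-shift salt, add poly(dI-dC), titrating from about 15 µg/mL, and split it equally. Incubate one half with mutant beads and the other with equally loaded wild-type beads for an hour in the cold. Move each supernatant onto fresh beads of the opposite type and incubate again. Both halves are now precleared, and the control is depleted of the factor.

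This approach rests on one fly factor, so check it in wheat by gel shift. Activity should remain after the first mutant beads and largely vanish after the first wild-type beads. If so, wash the second-round beads identically, elute with salt steps, and submit the active fraction with its matching control. Rank candidates by spectral counts and distinct peptides.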